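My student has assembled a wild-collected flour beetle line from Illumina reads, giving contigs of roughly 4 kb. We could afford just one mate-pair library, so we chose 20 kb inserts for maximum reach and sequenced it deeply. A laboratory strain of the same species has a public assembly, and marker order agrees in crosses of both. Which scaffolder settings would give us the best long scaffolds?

Shorter links matter more than settings. A 20 kb pair vaults several 4 kb contigs, and insert scatter blurs their positions, so even deep data can leave neighbors in separate, interlaced scaffolds.

Begin by aligning your contigs to the laboratory strain. Join those that anchor uniquely and consecutively on one of its scaffolds, with two pieces of support per junction. Keep your own bases, taking only arrangement, direction and rough distances. Then apply the mate pairs. Evidence in insects is thin, so inspect joins the pairs contradict and verify that total span stays near genome size.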